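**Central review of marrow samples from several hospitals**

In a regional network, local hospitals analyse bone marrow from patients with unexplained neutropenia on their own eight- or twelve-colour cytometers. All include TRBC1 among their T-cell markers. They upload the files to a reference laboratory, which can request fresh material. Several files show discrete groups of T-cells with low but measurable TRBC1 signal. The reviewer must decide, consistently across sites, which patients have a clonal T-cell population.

Separate what the files can establish from what needs another stain. When TRBC1 is measured without its partner TRBC2, artefactual dim subsets arise often, with or without T-cell malignancy. A discrete outline therefore cannot establish a clone.

**Reviewing the files.** Remove γδ cells, then hide the TRBC1 axis and search for an unusual phenotype among CD2, CD3, CD4, CD5, CD7, CD8 and CD26, as available. Reveal TRBC1 only after fixing the gate, since otherwise the selection itself creates the uniformity. One peak across an independently defined, distinct population can suggest clonality, but the judgement is qualitative, and a dim peak does not reveal the isoform.

Where low TRBC1 is the only distinguishing feature, give the subset as a percentage of lymphocytes without scoring it positive or negative. Classify it as indeterminate, explain that staining may be responsible, and request material.

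**Testing new material.** Put both isoform antibodies in the tube with the gating markers. Obtain no fewer than 200 events in the population of interest and display TRBC1 against TRBC2. Confirm that bystander T-cells divide into two clean populations, then calculate:

Ratio = TRBC2-positive events ÷ TRBC1-positive events.

Expect about 1.3 in normal CD4 cells and 1.8 in normal CD8 cells. A ratio less than 0.18 or greater than 5.7 means that one isoform exceeds 85% and the population is restricted. These limits derive from limited experience and need checking with controls on each instrument used.

Whenever surface CD3 or TRBC is reduced or undetectable, stain the cytoplasm. Describe absence of both isoforms as aberrant loss. Remember that CD3-dim lymphoblasts are expected to show dim TRBC.

**Issuing the conclusion.** Interpret confirmed restriction alongside phenotype and history. Incidental clones are mostly CD8-positive and usually smaller than neoplastic ones. Cases that cannot be restained remain indeterminate, because dimness does not rule out a clone. Offer Vβ analysis or TCR gene rearrangement testing where the answer would affect care.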